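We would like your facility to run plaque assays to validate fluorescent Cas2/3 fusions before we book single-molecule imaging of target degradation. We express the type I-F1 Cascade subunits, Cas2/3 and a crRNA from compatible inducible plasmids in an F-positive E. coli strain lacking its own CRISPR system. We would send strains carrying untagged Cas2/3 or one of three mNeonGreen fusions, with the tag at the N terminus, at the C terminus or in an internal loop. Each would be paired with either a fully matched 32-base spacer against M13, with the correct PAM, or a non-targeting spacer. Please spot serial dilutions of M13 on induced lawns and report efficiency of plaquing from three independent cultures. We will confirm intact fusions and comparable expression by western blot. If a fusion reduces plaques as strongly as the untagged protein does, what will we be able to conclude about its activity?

A drop in plaques tells me that M13 failed to spread, whereas your imaging needs Cas2/3 to unwind and degrade DNA. So I have to ask whether this phage could be stopped without degradation.

With a vigorous lytic phage, protection is often a fair proxy for destruction of its genome. M13, though, lives much like a small plasmid, and its plaques are only zones of slowed growth that depend on sustained phage production. Cascade can bind its double-stranded replicative form without Cas2/3, and a fully matched spacer with the correct PAM should hold it there tightly. Nearly all of that compact genome is needed for propagation, so a bound complex could obstruct essential transcription or replication. With Cascade induced from a plasmid, I see a real risk that binding alone would suppress plaques. How much depends on the target's position and strand, and I cannot predict it confidently.

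The single-stranded incoming genome does not worry me, since it must become double-stranded to replicate. Your host has no CRISPR system to supply a substitute nuclease. Loss of the F pilus or toxicity from induction should show up in the non-targeting partners, and the westerns should reveal substantial cleavage that releases untagged protein. None of those controls separates binding from destruction, however, because the non-targeting spacer removes both together. A completely dead fusion could therefore match the untagged protein in all three cultures.

As the design stands, I could conclude only that the fusion does not prevent interference. I would add one control to the shipment, a strain with the same Cascade and targeting crRNA but an HD nuclease-dead Cas2/3, and run it alongside the others. If plaques return to near the non-targeting level, a fusion that protects like the untagged protein very probably retains useful nuclease activity, although its speed and processivity could still differ. If the dead enzyme protects too, this spacer cannot validate your fusions. Please hold the imaging booking until we have that comparison.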